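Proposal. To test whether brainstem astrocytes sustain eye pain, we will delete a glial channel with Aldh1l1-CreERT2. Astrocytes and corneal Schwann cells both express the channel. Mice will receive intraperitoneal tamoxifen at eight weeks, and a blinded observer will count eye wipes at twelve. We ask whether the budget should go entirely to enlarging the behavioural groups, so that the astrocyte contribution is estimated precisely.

Review. The attribution rests on one promoter being selective in a tissue far from where it earned its name. Cell types often share such markers, and the effects of all are then booked to one. In sex-reversing fetal gonads, for instance, a staining rule for ovarian granulosa cells also captures a separate supporting-like population.

Systemic tamoxifen will reach the corneal nerves. If their Schwann cells recombine, larger groups will only give a more precise estimate of a combined effect, wrongly called astrocytic.

Aldh1l1-CreERT2 can significantly lower a floxed protein in tongue nerves, whose S100-positive Schwann cells contain Aldh1l1. I suspect the same in cornea, though the tongue evidence cannot establish it. Fund a pilot first. Measure the fraction of SOX10-positive corneal nerve cells that activate a Cre reporter, and compare channel staining with that of tamoxifen-treated Cre-negative littermates. Reserve money for a second driver or a local brainstem manipulation, which you will need to assign the effect to astrocytes.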